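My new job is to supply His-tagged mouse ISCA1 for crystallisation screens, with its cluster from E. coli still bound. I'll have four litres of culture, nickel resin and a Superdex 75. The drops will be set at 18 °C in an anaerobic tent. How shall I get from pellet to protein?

It's tempting to extend the last step's protection back over the whole procedure. But a precaution is also a change of conditions, and some proteins tolerate the cautious route poorly.

This may be one. Unlike ISCA2, it can drop out of solution during anaerobic purification, while air can give nearly full [2Fe–2S] loading. I might wrongly declare it too unstable to crystallise. There's no known explanation, and other groups' results are mixed, so I need my own comparison.

I'll purify two halves of one pellet, cold and in matching buffers, inside and outside the tent. Since air could leave a cluster bound but rearranged, spectra take priority: if the UV-visible traces differ, I default to the tent. Otherwise I'll scale up whichever gives more soluble, loaded protein. If that protein comes only from outside, I'll get the cluster type confirmed by whole-cell Mössbauer before setting drops.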